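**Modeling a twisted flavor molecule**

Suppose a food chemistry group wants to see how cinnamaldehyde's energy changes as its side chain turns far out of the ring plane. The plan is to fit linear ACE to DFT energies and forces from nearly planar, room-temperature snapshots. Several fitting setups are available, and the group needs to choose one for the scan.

Choosing by test error favors mean-subtracted energies, which can mislead outside the sampled angles. In azobenzene, that setup makes the energy fall unphysically during a twist that breaks no bonds. Isolated-atom references keep that curve reasonable much further, making them the first thing to try for cinnamaldehyde.

Calculate lone carbon, hydrogen and oxygen atoms with the training settings, and lock the one-body terms to them. Fit forces alongside total energy minus the summed atomic energies, without recentering. Tolerate the slightly poorer test score, and use the model once about ten DFT points across the twist confirm its shape.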